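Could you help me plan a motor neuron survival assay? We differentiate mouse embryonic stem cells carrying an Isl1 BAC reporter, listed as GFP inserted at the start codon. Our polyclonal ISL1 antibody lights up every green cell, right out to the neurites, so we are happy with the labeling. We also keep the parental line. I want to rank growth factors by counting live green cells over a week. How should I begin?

Hold the ranking until you know whether your antibody is detecting the reporter. ISL1 belongs in nuclei, so stained neurites suggest that GFP carries a leftover piece of it. Any green cell would then stain, and your best factor might be preserving another cell type.

Compare reporter and parental cultures in single confocal planes, including at high gain. Sequence from the transgene's 5′ untranslated region into GFP and look for in-frame residues shared with the immunogen. Express any fusion in unrelated cells and stain it, including plain GFP and no-anti-GFP controls.

If the antibody binds, validate afresh with a separate motor neuron marker such as HB9. Stain parental cultures for HB9 and ISL1, and equally aged reporter cultures for HB9 and GFP. Express double positives as a fraction of ISL1 or GFP cells, then as a fraction of HB9 cells. Compare the lines across your assay week and a period when ISL1 expression changes. If both fractions track, use green counts as a population measure and start ranking.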